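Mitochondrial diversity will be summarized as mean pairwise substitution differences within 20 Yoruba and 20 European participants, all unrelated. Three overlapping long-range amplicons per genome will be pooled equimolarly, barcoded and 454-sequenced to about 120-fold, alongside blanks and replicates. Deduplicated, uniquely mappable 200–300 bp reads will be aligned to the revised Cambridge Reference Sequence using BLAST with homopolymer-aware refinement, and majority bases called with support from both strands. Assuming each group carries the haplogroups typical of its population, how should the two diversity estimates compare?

The Yoruba estimate should be clearly higher, by roughly twofold. As rough expectations, two Yoruba genomes will differ at 50–70 positions on average, and two European genomes at 25–35.

The difference comes from the depth of the maternal genealogies. A typical Yoruba sample includes L1, L2 and L3 lineages, sometimes with L0, and the oldest splits among these go back more than 100,000 years. European haplogroups such as H, U, J and T all descend from N, a single branch of L3, and have had much less time to accumulate differences.

Since the reference is European, could alignment lose the more divergent Yoruba reads and shrink the gap? That would require enough mismatches to make reads fail to align. Even a genome differing from the reference at 90 of its 16,569 positions averages only one or two mismatches per 200–300 bp read. BLAST aligns such reads easily, and also tolerates the several mismatches expected in control-region reads. At about 120-fold coverage, majority calls supported on both strands should recover substitutions equally well in the two groups.

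We will therefore read a higher Yoruba value as a real difference in mitochondrial diversity. The exact ratio will depend on which lineages fall among the 20 people in each group, particularly how many Yoruba carry L0 or L1, but the direction is very unlikely to change.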